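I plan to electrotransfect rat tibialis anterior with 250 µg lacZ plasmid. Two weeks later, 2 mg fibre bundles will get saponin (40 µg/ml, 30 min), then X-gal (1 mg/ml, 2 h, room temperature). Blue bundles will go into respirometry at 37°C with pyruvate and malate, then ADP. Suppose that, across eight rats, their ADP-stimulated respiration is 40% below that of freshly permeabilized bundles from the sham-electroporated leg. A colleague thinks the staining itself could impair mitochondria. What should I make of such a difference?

Your two groups differ in handling as well as transfection. The blue bundles spend two extra hours permeabilized at room temperature, whereas the controls are fresh. Permeabilized fibres are normally kept ice-cold in preservation buffer, and warm holding can damage membranes and deplete cytochrome c and cofactors.

The stain adds further stress. X-gal is usually delivered in dimethylformamide or DMSO, often at a few percent final concentration, and standard recipes include ferricyanide and ferrocyanide, which exchange electrons with cytochrome c. The indigo product also precipitates inside the fibres. Together with the delay, these could plausibly cost 40% of respiration.

Could lacZ expression be responsible instead? A heavy plasmid load can injure muscle, but β-galactosidase is usually well tolerated, and a loss this large after two weeks seems less likely.

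I would take your colleague's concern seriously: the difference most likely reflects the staining procedure, including the wait, and cannot be attributed to transfection. Split sham-leg bundles into fresh, two-hour buffer-only and fully stained groups, and test their cytochrome c responses. Also run fresh bundles from both legs and stain them after respirometry, which avoids any effect of the blue precipitate. Only a deficit that persists in that comparison would implicate transfection.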